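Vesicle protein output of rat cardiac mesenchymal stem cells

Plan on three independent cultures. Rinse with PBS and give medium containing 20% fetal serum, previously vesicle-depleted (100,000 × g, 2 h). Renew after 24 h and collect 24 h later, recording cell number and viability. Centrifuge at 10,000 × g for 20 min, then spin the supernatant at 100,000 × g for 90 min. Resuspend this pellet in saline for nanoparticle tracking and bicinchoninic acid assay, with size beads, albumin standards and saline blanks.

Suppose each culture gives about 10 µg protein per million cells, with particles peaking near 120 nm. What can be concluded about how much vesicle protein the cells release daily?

I start with what the instruments respond to. The bicinchoninic acid assay detects any protein, and nanoparticle tracking counts anything of suitable size that scatters light. Neither can tell a rat vesicle from a bovine vesicle, lipoprotein or protein aggregate.

Could the medium supply enough of these to matter? With 20% serum, it holds roughly 7 mg of protein per ml. If a million cells receive around 5 ml, pelleting just 0.03% of that protein would give the entire 10 µg. A two-hour depletion leaves some serum particles behind, and more aggregates can form during incubation. The pellet is also unwashed, so only 1–2 µl of retained medium would contribute another 10 µg or so.

If the cells released nothing, I could therefore still see this much protein and a peak near 120 nm. All three cultures would agree because they share the medium, while the beads, albumin standards and saline blanks would look fine.

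I can conclude only that the 24-hour conditioned medium yields about 10 µg of pellet protein per million cells. Much of it is probably serum-derived, so daily vesicle output remains unknown. I would incubate the same volume of complete medium without cells and process it identically, then wash the pellets or, better, purify them on a density gradient and check vesicle markers against albumin. Serum-free collection would also help if the cells tolerate it. Only the vesicle-associated excess over the medium control would estimate net daily release.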